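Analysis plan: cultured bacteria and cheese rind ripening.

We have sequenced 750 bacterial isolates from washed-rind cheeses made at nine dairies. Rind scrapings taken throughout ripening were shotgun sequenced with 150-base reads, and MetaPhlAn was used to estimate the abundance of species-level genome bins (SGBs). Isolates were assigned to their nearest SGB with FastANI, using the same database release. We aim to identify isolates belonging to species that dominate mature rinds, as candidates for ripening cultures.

The isolates were labelled by whole-genome similarity, whereas the rinds were profiled by marker genes. Despite the shared database, these routes can disagree for all members of a bin, making a dominant rind species look missing. Labels will therefore be reconciled before candidates are ranked.

Assignments above 94% identity and 30% aligned fraction will count as provisional. We will test five random genomes from each bin regardless of match strength, all members of smaller bins, and every genome failing those thresholds. ART will produce separate 150-base read sets at tenfold coverage, to be processed with the rind samples' exact MetaPhlAn configuration.

Confirmed bins will stand. Bins uniformly reported as another SGB will take that identifier, and inconsistent bins will be profiled in full and assigned isolate by isolate. Threshold failures will receive their profiler label or, lacking one, be excluded. Both labels and the decision will be archived.

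Isolates undetectable from their own reads will have unknown abundance. The thresholds come from gut bacteria and the subsample size is untested, so we will report our own disagreement rate.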